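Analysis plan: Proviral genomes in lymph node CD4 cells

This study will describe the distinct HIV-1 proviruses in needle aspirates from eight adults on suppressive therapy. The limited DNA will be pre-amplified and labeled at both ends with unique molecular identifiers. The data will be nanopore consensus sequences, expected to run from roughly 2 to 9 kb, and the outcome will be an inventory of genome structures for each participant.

No size separation will precede amplification, since it would deplete the aspirate DNA to guard long genomes that already withstand our procedure. Tagged material will undergo four successive ten-cycle LongAmp reactions with universal primers and a ten-minute, 65°C extension. At each changeover, we will perform a 1.0× bead cleanup and use 10 µl of the 30 µl eluate as the next template. This produces adequate nanopore input while maintaining bands between 700 bp and 10 kb. Each participant's inventory will be built by sequencing the whole fourth-round mixture.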